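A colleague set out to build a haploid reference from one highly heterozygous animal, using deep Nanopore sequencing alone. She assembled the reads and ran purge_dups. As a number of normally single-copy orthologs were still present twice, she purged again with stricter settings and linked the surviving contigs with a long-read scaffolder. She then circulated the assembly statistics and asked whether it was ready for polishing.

Duplicates survived the first purge, yet every later step reused contigs built from both haplotypes' reads. Such persistence suggests alleles divergent enough to fork the graph and break contigs. Stricter purging leaves those breaks, and scaffolding links the ends without reassembling the regions.

I would return to the reads, provided half her coverage can support assembly. She should place them with LAST and last-split on the full draft, with the flagged allelic copies (haplotigs) present. She should then remove only the reads assigned to haplotigs and start Flye anew. This cycle continues until purge_dups reports none, with cutoffs redrawn each time because filtering halves local depth.

All rounds are candidates, and the last has no special claim. She should favour whichever best reconciles long contigs with low ortholog duplication, rejecting any that sacrifices appreciable BUSCO completeness. Polishing can follow once the unfiltered reads map at largely full depth.

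Superiority over her scaffolding route has not been established, so she should compare contig N50 and BUSCO scores with both her once-purged and scaffolded versions.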